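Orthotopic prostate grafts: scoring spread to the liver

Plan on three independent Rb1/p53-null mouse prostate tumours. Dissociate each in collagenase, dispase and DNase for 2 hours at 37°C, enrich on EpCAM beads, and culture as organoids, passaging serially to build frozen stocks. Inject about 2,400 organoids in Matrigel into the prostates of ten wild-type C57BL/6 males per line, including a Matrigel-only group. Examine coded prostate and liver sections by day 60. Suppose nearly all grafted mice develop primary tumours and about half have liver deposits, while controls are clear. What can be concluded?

Let's follow the cells from the donor tumour to the liver section. Digestion loses fragile cells, the beads leave behind stroma and EpCAM-low tumour cells, and serial passage favours whatever grows well in Matrigel. We could therefore lose an invasive population or enrich an aggressive one. That would matter greatly if we saw no spread, or wanted the metastatic rate of the original tumours. It cannot undo a positive result, because whatever we lost, the cells we kept reached the liver. Any normal epithelium carried along would dilute the graft without explaining the deposits.

Next we inject, and the organoids can stay in the gland, leak into the abdomen or enter a damaged vein. Abdominal leakage would mainly give peritoneal and liver surface implants, which we can recognise in sections. Prostatic venous blood passes through the lungs before reaching the liver, and most clumps would lodge there. For this route to account for half the mice, substantial vascular leakage would have to be routine, which is unlikely with a local gel graft. Weeks of shedding from a growing primary is the likelier source.

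Finally, we turn deposits into a count. Inflammatory or blood-forming foci can occur in tumour-bearing mice, and the Matrigel controls would not reproduce them. However, cohesive carcinoma matching the primary is usually easy to distinguish, with keratin staining, plus synaptophysin where appropriate, settling doubtful foci. Sections sample little of the liver, so missed small deposits would tend to make our figure low.

We can conclude that these Rb1/p53-null organoids form prostate tumours efficiently and metastasise to the liver in immunocompetent hosts, detectably in about half by day 60. We should score deposits within the parenchyma and report each line separately, since spread in all three would show that the ability is not peculiar to one tumour. The frequency describes these cultured lines, and the design does not show that Rb1/p53 loss alone causes the spread.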